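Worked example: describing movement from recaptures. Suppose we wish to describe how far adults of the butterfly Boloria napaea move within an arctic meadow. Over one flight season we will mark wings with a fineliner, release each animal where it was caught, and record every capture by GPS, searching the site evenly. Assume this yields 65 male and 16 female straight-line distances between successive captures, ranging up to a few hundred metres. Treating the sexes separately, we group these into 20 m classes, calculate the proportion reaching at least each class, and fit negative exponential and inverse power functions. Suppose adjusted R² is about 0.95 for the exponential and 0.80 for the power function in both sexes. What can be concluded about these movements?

From the butterfly's side, capture means a few minutes of restraint, an ink mark and release into familiar vegetation. It may dash away or sit and rewarm, then return to feeding, patrolling or laying. For handling to shape your curves, that response would have to supply much of the distance between captures. Over hours or days of ordinary flight, this is unlikely, although recaptures within minutes deserve separate inspection.

You might also wonder whether the 20 m classes pick the winner. Because you use the proportion reaching each distance, the values at the class boundaries are exact, and a few hundred metres gives you roughly ten or more points. Another width would nudge R², but is unlikely to reverse a gap of 0.95 against 0.80. Those cumulative points are not independent, however, so treat R² as descriptive, particularly with only 16 female distances.

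A butterfly that leaves the meadow disappears from your data, and even searching cannot recover it. This thins the longest distances and can favour the exponential. It matters greatly for predicting colonisation, but much less for your stated aim of describing movement within the site.

You can conclude that recorded movements within this meadow are mostly short and are better described by a negative exponential than by an inverse power function, convincingly for males and tentatively for females. The reciprocal of the fitted decay constant gives a characteristic displacement between captures. It does not measure total distance flown, establish a sex difference or predict rare movements between meadows.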